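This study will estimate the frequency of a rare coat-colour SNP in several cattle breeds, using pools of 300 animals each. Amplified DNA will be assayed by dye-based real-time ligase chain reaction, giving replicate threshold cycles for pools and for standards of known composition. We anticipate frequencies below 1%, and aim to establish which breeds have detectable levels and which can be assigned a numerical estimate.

Before collecting data, we will fix the fluorescence read hold at the shortest duration our instrument reliably permits. In the comparable ovine PRNP V136 assay, a hold only ten seconds longer produces earlier wild-type signal and roughly triples the detection and quantification limits without affecting efficiency. Although this has not been shown for our locus, the precaution has negligible cost.

Because a well-behaved calibration can conceal poor sensitivity, limits will be derived from background. Standards will be fitted as Ct = a + b × log10(frequency). About 25 wild-type samples, run with identical timing, will supply a mean Ct, m, and standard deviation, s. Each limit will equal 10^((m − k × s − a)/b), with k set to 3 for detection and 10 for quantification. Known genomic mixtures will be used to verify accuracy, and any change in timing will require both limits to be measured again.

Breeds exceeding the detection limit will be scored as positive, and only those also exceeding the quantification limit will receive a frequency estimate.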